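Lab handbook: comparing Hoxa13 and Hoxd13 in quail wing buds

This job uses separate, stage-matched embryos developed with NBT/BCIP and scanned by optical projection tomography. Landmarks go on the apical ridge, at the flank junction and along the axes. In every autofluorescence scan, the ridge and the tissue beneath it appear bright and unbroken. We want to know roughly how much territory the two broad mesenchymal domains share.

1. Keep the existing scans. False overlap arises when dark stain conceals a thin landmark epithelium, whose signal then maps into the tissue below. Here the ridge is fully visible, so fluorescent restaining is unnecessary.
2. Place the usual landmarks and fit a thin-plate spline, since the anatomy can guide it throughout.
3. Check the fit against the reference before applying it to the stain, because the signal inherits any misalignment.
4. Report the shared territory as regional overlap. This question concerns broad domains and does not require separating thin, touching layers.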